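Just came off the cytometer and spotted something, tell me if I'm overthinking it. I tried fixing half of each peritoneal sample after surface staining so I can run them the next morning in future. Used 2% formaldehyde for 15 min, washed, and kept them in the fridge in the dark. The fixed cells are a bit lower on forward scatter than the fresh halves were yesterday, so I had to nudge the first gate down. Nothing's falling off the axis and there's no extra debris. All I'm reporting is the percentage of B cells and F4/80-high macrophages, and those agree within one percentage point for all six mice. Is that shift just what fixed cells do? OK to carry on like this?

Yes, that's just what fixed cells do, and you're fine to carry on. Formaldehyde slightly changes cell size and refractive properties, so a modest drop in forward scatter is expected, and moving the gate to follow the cells is correct. Your split samples were the right test, and agreement within one percentage point in all six mice shows that it isn't affecting what you report.

Save a template with the adjusted gate, keep the fixation and overnight storage as they are, and treat all samples within a comparison the same way.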